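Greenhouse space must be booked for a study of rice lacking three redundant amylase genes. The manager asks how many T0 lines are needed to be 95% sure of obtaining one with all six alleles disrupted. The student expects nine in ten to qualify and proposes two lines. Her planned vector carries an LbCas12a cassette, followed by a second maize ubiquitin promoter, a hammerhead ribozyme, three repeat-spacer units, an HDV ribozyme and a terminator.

**1. The ribozymes flank only the whole array. Why does that matter?**

Despite Cas12a's own processing and the strong promoter, this layout may give only a minority of complete knockouts, so two lines are too few.

**2. What would make her expectation realistic?**

She should put hammerhead and HDV ribozymes around every crRNA while retaining the dedicated promoter. Neither feature suffices alone.

**3. How many lines should she book?**

She needs at least ln(0.05)/ln(1-f), where f is the fully biallelic fraction. If f were 0.2, that means 14. Laboratories report mixed results, so she should measure f on 30 or more lines.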